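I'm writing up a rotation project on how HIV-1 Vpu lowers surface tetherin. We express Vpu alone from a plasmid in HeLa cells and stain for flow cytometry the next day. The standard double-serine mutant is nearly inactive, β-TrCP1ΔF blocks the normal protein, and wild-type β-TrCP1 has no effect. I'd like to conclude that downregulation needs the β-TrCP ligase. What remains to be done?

So far you have shown motif dependence. Mutation ruins the site and ΔF occupies it, potentially displacing other partners, and your wild-type control cannot exclude that.

Compare Vpu with its mutant in parental cells, β-TrCP1/2 double knockouts and knockouts with receptor restored, normalizing each to its own empty-vector staining. Ligase dependence means the gap closes in knockouts and reopens on restoration.

Laboratories disagree here, so test your line. Avoid relying on siRNA alone, because tetherin antagonism can survive knockdown even though knockout can remove nearly all its motif-dependent component.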